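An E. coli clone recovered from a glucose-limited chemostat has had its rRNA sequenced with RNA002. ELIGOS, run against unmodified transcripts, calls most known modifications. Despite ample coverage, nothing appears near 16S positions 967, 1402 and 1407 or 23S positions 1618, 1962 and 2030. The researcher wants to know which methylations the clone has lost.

Calls arise when a modification disturbs the pore current enough to increase basecalling errors. ELIGOS measures this as:

odds ratio = (native errors/native correct)/(control errors/control correct).

Several neighbouring nucleotides shape the current together, so identical modifications can give different ratios. Absence therefore suggests loss only where that same site passes the threshold in wild type.

Of these six positions, only m6A2030 normally passes. The others, including m6A1618, remain undetermined, leaving reduced RlmJ methylation as the candidate. Laboratories do not all agree, so test this by processing the chemostat's founder identically.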